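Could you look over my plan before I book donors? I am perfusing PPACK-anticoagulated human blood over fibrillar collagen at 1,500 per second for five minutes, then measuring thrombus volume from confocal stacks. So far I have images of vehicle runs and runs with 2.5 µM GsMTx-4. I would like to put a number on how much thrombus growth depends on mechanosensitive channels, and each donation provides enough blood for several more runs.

Use that spare blood for two more arms. Your GsMTx-4 dose also reduces calcium responses through P2X1 by about 40%. This ATP-gated channel helps thrombi grow in whole blood, so your present design may overestimate the mechanosensitive share.

First, take Fura-2-loaded washed platelets with external calcium and 0.32 U/mL apyrase. Verify that 1 µM NF449 abolishes their response to 10 µM α,β-methylene ATP, and test your GsMTx-4 alongside it.

Then divide every donation into vehicle (C), GsMTx-4 (G), 1 µM NF449 (N) and both drugs (NG), keeping solvent equal. Thirty seconds of peptide pretreatment will do.

The comparison that matters is NG against N, because neither has working P2X1. Calculate 100 × (1 − NG/N) per donor. Also give 100 × (N − NG)/C, which expresses that loss relative to untreated volume, and label both denominators. Should N equal C, check for desensitised P2X1 or failed antagonist.

Describe your result as the P2X1-independent, GsMTx-4-sensitive component. Naming Piezo1 would take genetic evidence.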